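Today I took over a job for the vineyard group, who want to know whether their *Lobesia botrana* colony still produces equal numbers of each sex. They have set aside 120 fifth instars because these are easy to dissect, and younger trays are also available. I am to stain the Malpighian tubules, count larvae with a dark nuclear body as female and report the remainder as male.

The weak point is the age of those larvae. Bigger nuclei hold more W copies, so I would expect a bigger body. Yet in this moth it is distinct in third instars, tiny or missing in highly polyploid fifth-instar nuclei, and broken into pieces in adults. I could stain perfectly and still report a false shortage of females.

I will take third instars from the younger trays, fix their tubules briefly in Carnoy and stain with 1.5% lactic acetic orcein. I will read many nuclei from each, accepting negatives as male only if independently sexed females of that stage reliably show the body.

The 120 older larvae are still useful. I can identify their testes or ovaries, or let them pupate and sex them then.

Any unresolved animal stays in my total as undetermined. With F females and U undetermined out of N, I will report a female fraction between F/N and (F+U)/N. I cannot borrow a correction factor, because the share of older females missed is unknown.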